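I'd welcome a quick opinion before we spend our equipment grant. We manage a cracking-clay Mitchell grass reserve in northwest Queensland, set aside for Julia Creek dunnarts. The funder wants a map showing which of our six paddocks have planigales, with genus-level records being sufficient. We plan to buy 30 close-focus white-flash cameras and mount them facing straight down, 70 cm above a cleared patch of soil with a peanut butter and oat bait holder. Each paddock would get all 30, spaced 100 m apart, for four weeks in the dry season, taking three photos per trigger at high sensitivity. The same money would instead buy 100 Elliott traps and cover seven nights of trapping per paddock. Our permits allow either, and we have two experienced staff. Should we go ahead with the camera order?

My first doubt is whether an animal of roughly 5 to 10 grams will trigger a camera. At 70 cm, though, a 6 cm body spans the same angle as a 60 cm animal at seven metres, and there is no grass in the way. That ignores thermal contrast. Sun-baked clay could mask a planigale around dusk, but on clear dry-season nights it should be well below the animal's surface temperature for hours.

How poor could detection be before the map fails? Each paddock gets 840 camera nights, so a 95% chance of at least one record needs about one identifiable visit per 280 camera nights. That treats nights as independent, which flatters the design if the animals are patchy. Still, if only five stations have planigales nearby, each needs just a 45% chance of recording one in the whole month. That seems a modest demand with bait.

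The Elliotts would give 700 trap nights and more locations, but planigales are light enough to miss tripping a treadle and are generally caught poorly in box traps. I see no reason to expect better returns from 42 mornings of trap rounds, which would also mean handling threatened dunnarts.

Could I mistake a young dunnart for a planigale? Size alone might mislead me, but three close colour photographs at a fixed distance should usually show the broad triangular head and small ears, against a dunnart's large eyes and ears. Separating planigale species would be difficult, but the funder doesn't need that.

Six rotations take at least 24 weeks, which fits the dry season with little slack. A late start would risk leaving the last paddock to hot nights and weaker triggering, so I would begin as soon as the ground is trafficable. I'm fairly confident that cameras are the better purchase, and I would place the order.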